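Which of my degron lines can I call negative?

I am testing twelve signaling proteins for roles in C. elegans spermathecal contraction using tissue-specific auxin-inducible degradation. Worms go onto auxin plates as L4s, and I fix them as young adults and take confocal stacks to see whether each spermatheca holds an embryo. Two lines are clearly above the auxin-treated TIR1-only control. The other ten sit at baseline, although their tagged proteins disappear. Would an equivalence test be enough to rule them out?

An equivalence test would only establish similar occupancy in worms that were free to crawl. Animals can look normal by that measure and still fail most transits when immobilized. Body movement may squeeze embryos out of a weak spermatheca, in which case extra stacks will not reliably reveal the weakness. You need movies before ruling anything out.

1. Advance lines with raised occupancy or embryo fragments. Check your scoring with plc-1 RNAi, which fills nearly every spermatheca.
2. Film the other ten too. If time is short, begin with paralogs and pathway partners of your hits, and mark the remainder unresolved.
3. Immobilize live, auxin-treated young adults on 5% agarose pads with 0.05 µm polystyrene beads. Your treated TIR1-only controls should almost always complete transit. If they do not, fix the mounting first.
4. Capture one of the first three ovulations, ideally the first, at one frame per second until exit or for 30 minutes. DIC should be enough, and GCaMP adds calcium information.
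5. Score each embryo as successfully passed, trapped behind a closed valve, returned to the gonad arm, or retained despite an open valve.
6. Time entry (start of entry to distal neck closure), dwell (neck closure to valve opening, which can be negative), and exit (valve opening to closure behind the embryo). Keep unfinished transits as failures, since timing only successes hides defects.
7. Choose n using (1 − p)^n, the chance of seeing no failures at a true failure rate p. Five animals miss a 30% defect about 17% of the time. Go to ten or more after any abnormality.
8. Compare failures with controls by Fisher's exact test, compare timings, and drop only lines that are normal in both assays.

Report both results. The evidence for these hidden defects is limited, and sensitivity to mounting is another possible cause, so call a movie-only hit defective under immobilization.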